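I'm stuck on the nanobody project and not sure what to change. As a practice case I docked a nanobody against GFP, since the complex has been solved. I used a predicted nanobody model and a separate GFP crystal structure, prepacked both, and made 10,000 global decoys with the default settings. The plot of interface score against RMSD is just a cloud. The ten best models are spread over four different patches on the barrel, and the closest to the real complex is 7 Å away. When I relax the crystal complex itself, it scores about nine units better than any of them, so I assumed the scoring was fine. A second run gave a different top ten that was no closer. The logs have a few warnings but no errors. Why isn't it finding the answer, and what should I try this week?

My best bet is that the predicted CDR loops, especially CDR3, are in the wrong shape to bind, and prepacking won't fix a backbone. Next likeliest is too little sampling, since 10,000 global decoys is thin and your two runs disagree. The nine-unit gap is encouraging but doesn't clear the scoring, because the crystal complex has perfectly fitted partners and got a relaxation your decoys didn't. A search that misses the true site can also miss wrong ones that score better still.

First superimpose your model on the bound nanobody by its framework. A CDR3 backbone RMSD above about 2 Å is suspicious. Check the warnings for dropped residues too, especially GFP's chromophore.

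Then run four local docking jobs from the true orientation: both bound partners, each bound partner with your other input, and both your inputs. Prepack them identically and make 1,000 decoys each with -dock_pert 3 8 -ex1 -ex2aro.

If only the jobs with your nanobody model lose the funnel, it's the loops. Generate 20 to 50 varied models with tools such as NanoBodyBuilder2 and AlphaFold, then use ensemble docking, or SnugDock once you have candidate sites. If the failure follows your GFP, check for missing residues or sequence differences at the epitope and try another structure.

If all four funnel, with scores beating your global decoys, fix the search first. Use ClusPro's antibody mode or HADDOCK with the CDRs as restraints, then refine the top 10 to 20 clusters locally. Staying in Rosetta means more like 100,000 decoys, with both partners randomized, or replica-exchange docking through RosettaScripts, which depends less on a lucky start. If even the bound pair fails, check the chain assignments and RMSD reference before blaming the score.

I'd also refine that 7 Å model, since it may already be on the right epitope. The fallback is AlphaFold 3 with many seeds, or restraining the docking to a few known epitope residues. Bear in mind that AlphaFold may have trained on this complex, so success there would flatter it.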